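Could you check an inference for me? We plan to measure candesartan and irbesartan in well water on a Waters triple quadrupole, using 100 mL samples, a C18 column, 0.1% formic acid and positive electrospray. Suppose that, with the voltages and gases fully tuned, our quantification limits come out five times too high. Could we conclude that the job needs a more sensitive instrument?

Your tuning would cover everything except the liquid being sprayed, which is a standard recipe. Whenever one condition is fixed by custom, the best performance you find is only the best under that condition. A recipe that serves many compounds well can leave one family far short of its potential, and the shortfall looks just like a hardware limit.

Here the untested condition is formic acid, a natural choice for drugs measured as [M+H]+. If it suits them poorly, you would underrate your instrument and perhaps replace it needlessly.

There is reason to suspect so. On an Agilent Jet Stream source, most sartans respond about ten times more strongly with 1 mM ammonium fluoride, whereas acidic herbicides and perfluorinated acids in negative mode change by just 20–40%. The cause is unknown and the evidence comes from one laboratory, so your source may behave differently.

Inject replicates of a standard with each additive, at a level that would stay linear after a tenfold rise or more. Flush thoroughly between additives, widen the acquisition windows, and compare mean areas for each drug. Then find the concentration at which the weaker transition reaches a signal-to-noise ratio of 10 with the better additive, and judge the instrument on that.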